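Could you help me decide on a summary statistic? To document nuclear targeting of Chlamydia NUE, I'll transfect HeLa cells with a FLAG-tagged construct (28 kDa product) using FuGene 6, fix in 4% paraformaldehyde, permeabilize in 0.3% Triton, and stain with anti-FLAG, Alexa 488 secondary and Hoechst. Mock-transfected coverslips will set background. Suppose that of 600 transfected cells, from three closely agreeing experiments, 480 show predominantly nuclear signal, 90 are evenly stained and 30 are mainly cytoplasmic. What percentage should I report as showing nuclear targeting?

Let's follow a newly made NUE molecule. It appears in the cytoplasm and, at 28 kDa, is small enough to drift through nuclear pores during the hours before fixation. Could that alone explain our result? Free diffusion would spread it across both compartments, giving something like our 90 evenly stained cells. Predominantly nuclear staining suggests that something imports it or holds it there. The greater thickness of the cell at the nucleus can brighten that region somewhat, but is unlikely to produce clear enrichment over a dim cytoplasm. So diffusion is a reason to leave the even cells out of our numerator, while the 480 still count.

Next, our molecule meets paraformaldehyde and then Triton. Could we wash away a cytoplasmic pool and leave a misleadingly bright nucleus? We would need to lose most of that pool, and crosslinking before adding detergent makes this unlikely. The 120 cells with even or mainly cytoplasmic staining also show that cytoplasmic protein survives the procedure.

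We should therefore report 80%, or 480 of 600 transfected cells, as showing predominantly nuclear localization, alongside 15% evenly distributed and 5% mainly cytoplasmic, with the three experiments' individual percentages. Adding the even cells to reach 95% would confuse access to the nucleus with enrichment there. The 80% documents nuclear targeting of FLAG-tagged NUE in HeLa cells, whether it arises through active import or nuclear retention.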